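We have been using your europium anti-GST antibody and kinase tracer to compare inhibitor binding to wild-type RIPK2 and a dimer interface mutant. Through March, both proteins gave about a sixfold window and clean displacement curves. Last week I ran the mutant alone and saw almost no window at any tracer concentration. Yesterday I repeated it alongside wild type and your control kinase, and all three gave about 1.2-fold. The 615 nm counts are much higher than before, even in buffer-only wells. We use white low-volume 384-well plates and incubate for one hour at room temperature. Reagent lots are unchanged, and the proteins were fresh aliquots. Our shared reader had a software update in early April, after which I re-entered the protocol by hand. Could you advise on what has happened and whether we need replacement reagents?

The most likely cause is a timing error in the re-entered protocol, and you should not need replacement reagents. The control kinase failing points away from your proteins, and high 615 nm counts in buffer alone point to the reader. A missing or shortened delay lets in short-lived plate fluorescence and scattered light, which swamp the time-resolved signal.

Please compare your protocol with the settings saved in a March data file. Confirm that it uses time-resolved mode, typically with a 100 µs delay and 200 µs integration, and check the units. Excitation should be near 340 nm, with emission at 615 and 665 nm. If those match, check the gain, dichroic mirror and read height.

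To confirm, prepare wells with buffer, antibody alone, and control kinase plus antibody and tracer, with and without a saturating competitor. After one hour, read the same plate with the current and corrected settings. Buffer counts should fall and the window should return. You can then repeat the RIPK2 comparison, disregarding both failed runs, and export a copy of the working protocol.

If buffer counts stay high, try fresh buffer in a new plate and, if possible, another TR-FRET reader. A normal window there means your instrument's manufacturer should check the update.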